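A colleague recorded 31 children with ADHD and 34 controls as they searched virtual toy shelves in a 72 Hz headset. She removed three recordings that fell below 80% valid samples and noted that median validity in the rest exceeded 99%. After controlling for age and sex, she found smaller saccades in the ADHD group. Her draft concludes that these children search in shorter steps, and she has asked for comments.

Refit the model as `amplitude ~ group + age + sex + percent_invalid`, using each child's percentage of invalid samples during the search as a continuous predictor. Show the group estimates from both models, along with the loss slope, and give confidence intervals for all three.

The high median does not show that both groups were tracked equally well. At 72 Hz, a saccade occupies just a handful of samples, and brief dropouts can truncate or delete the larger ones. Slightly poorer tracking could therefore mimic shorter search steps. The covariate belongs in the model even if hyperactivity produces the dropouts, because that route alters the recording without any change in the eyes.

Also plot amplitude against loss, check that the groups share a range of loss, and rerun without any dominant recordings.

If the effect holds, the draft can call it robust to loss. If it fades, note whether the estimate shrank or its interval widened, and describe it as inseparable from tracking quality. A real difference remains possible, since loss may also reflect severity.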